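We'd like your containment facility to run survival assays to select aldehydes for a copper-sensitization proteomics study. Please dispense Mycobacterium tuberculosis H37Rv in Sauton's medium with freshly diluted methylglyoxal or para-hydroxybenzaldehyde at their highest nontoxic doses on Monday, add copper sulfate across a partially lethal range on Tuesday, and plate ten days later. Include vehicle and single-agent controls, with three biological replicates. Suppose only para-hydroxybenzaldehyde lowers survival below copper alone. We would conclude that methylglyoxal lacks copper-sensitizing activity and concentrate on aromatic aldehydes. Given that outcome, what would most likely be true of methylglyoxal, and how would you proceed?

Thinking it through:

A positive result with para-hydroxybenzaldehyde would show that the copper range and plating can reveal sensitization, and the single-agent controls would exclude simple aldehyde toxicity. Three replicates should catch a large effect. Fresh dilution also limits deterioration before dosing. What I still doubt is whether both aldehydes are present when copper arrives a day later.

Para-hydroxybenzaldehyde is a comparatively stable, weak electrophile. Methylglyoxal is a very reactive dicarbonyl that attacks amines and thiols, and cells actively detoxify it. Sauton's medium lacks albumin, which removes one sink, but it contains abundant asparagine with a free amino group. Between the medium and the bacteria, a nontoxic dose could be largely gone by Tuesday, and reversible effects on protein thiols could have faded too.

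Choosing the highest nontoxic dose does not solve this, since that dose may be tolerated precisely because it is cleared quickly. Nor does the ten-day incubation help, because it extends copper exposure without restoring the aldehyde. The comparison could therefore be between sustained exposure to one compound and recovery from a brief pulse of the other. I also see no chemical reason why disrupting copper defences should require an aromatic ring.

Given that outcome, I think methylglyoxal is more likely than not a copper sensitizer whose activity this schedule missed. I am surer that the negative would be inconclusive than that a retest will be positive. I would add an arm in which fresh methylglyoxal and copper go in together on Tuesday, with its own matched methylglyoxal-only control. Para-hydroxybenzaldehyde can advance to proteomics, but I would set methylglyoxal aside only if simultaneous exposure also fails to lower survival.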